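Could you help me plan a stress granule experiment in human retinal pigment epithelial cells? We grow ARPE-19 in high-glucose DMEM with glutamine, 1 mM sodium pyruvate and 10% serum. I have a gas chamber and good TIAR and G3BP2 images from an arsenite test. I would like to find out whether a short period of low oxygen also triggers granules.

Most people would gas the cells in growth medium, but your pyruvate could suppress granules and give a false negative. Instead, rinse into the pyruvate-free version of your medium an hour ahead. Remove half the volume just before gassing, hold below 1% oxygen for two hours with a midpoint reflush, and fix immediately. The evidence is sparse and comes from glioblastoma, so check it in your retinal cells. Compare untouched growth medium, pyruvate-free medium and a 1 mM add-back under both hypoxia and normoxia. Losing granules with the add-back would implicate pyruvate.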